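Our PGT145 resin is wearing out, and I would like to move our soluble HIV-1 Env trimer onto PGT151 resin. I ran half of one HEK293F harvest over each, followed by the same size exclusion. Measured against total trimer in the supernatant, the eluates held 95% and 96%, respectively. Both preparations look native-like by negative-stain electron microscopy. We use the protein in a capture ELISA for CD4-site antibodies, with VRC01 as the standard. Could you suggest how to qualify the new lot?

Run the two lots side by side in the ELISA you actually use, and judge them by your existing acceptance limits. Ordinary lot bridging is enough here.

A column change needs more work when either antibody recovers only part of a heavily glycosylated antigen. Each column then collects its own population of glycoforms, and binding can differ far from the column antibody's footprint, even if all the particles look native. Your columns each returned about 95% of the trimer from the same harvest. The two eluates therefore contain almost the same population, and any shift from selection should be small.

Proceed as follows:

1. Write down the acceptance limits before running plates, using your normal ranges for relative potency, upper plateau and background.
2. Measure both protein concentrations by absorbance at 280 nm with the same extinction coefficient, so that a loading error does not resemble a lot difference.
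3. Thaw an aliquot of each and check for aggregation or dissociation by analytical size exclusion, since handling can damage any preparation.
4. Capture equal amounts of both lots on the same plate. Run a full VRC01 dilution series in duplicate, together with blanks and your usual positive and negative controls.
5. Fit four-parameter logistic curves. Confirm that slopes and plateaus agree, then calculate relative potency as the old lot's EC50 divided by the new lot's EC50.
6. Repeat on as many days as your procedure normally requires, and release the lot if it passes. If it fails, check concentration, elution conditions and storage first.

You do not need a third column, a survey of every epitope or site-specific glycan analysis for this change. Record the resin and recovery on the batch sheet as usual, and adopt PGT151 once the lot passes.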